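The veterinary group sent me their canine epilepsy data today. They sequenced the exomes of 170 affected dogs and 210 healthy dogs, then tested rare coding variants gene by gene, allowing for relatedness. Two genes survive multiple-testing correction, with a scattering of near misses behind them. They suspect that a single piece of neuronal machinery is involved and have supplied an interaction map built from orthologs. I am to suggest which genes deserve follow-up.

My first instinct is to feed HotNet2 only the significant genes and let diffusion find their partners. But too little heat travels to rescue a gene that starts cold, and the software may refuse a list shorter than 20. Loading the top 100 is no cure, because high-ranking null genes also connect and can outnumber the real ones in the output. A bend in the local false discovery rate curve is too erratic to use as a boundary.

So I will calculate Benjamini–Hochberg q-values across all tested genes and count the mapped genes below 0.5. If there are at least 20, those are my list. Otherwise, which is likelier, I take the 20 mapped genes with the smallest p-values. Each gets −log p as heat, and everything else gets zero.

I will show the vets results at all four edge thresholds and list any strong unconnected gene separately. This rule rests on simulations, so for dogs I should check it by repeating everything, selection included, with permutations that respect relatedness.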